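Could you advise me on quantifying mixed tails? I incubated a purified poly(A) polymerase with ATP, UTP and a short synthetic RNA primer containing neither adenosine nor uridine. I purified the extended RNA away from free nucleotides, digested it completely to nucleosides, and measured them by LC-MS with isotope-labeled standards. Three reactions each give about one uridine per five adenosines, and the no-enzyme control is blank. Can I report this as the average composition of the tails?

Yes, you can. High uridine in poly(A) tails calls for independent confirmation when it comes from sequencing adapter-ligated, PCR-amplified ends. Such libraries can overstate uridine, especially at the first tail position, and every read shares the preparation's biases. You measured nucleosides directly, with no ligation, amplification or read trimming, so that concern does not apply.

Proceed with the standard calculation.

1. Convert each peak area to moles using its labeled standard and calibration curve, staying within the linear range.
2. For each reaction, divide moles of uridine by the sum of moles of uridine and adenosine. Your primer contributes neither, so there is nothing to subtract for it. A ratio of one to five corresponds to about 17% uridine.
3. Give the mean and standard deviation of the three reactions, along with the blank control and the ATP and UTP concentrations supplied.

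Describe the result as the average composition of the added nucleotides under those conditions, since digestion erases their order. You need no additional method to support that statement.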